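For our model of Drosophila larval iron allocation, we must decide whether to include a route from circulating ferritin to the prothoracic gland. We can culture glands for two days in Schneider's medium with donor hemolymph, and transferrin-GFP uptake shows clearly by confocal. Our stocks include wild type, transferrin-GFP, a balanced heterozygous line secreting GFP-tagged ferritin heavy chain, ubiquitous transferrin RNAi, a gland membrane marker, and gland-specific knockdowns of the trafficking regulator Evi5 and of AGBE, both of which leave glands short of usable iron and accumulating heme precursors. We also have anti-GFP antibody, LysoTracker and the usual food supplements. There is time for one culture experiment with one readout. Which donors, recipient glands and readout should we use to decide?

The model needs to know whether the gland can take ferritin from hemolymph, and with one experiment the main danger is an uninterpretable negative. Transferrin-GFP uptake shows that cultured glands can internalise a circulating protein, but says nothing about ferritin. Could a gland live on ferritin iron and still show no GFP? It plausibly could. One cage holds up to several thousand iron atoms, so very few cages would match the delivery from a conspicuous amount of transferrin. Heterozygous donors also make untagged subunits, and the least tagged cages might enter best. Actual visibility can't be calculated from these facts, but this is just the risk of an empty result that I need to avoid.

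I can instead ask whether hemolymph lacking transferrin relieves iron shortage. Both knockdowns accumulate red fluorescent heme precursors, which should fade as iron becomes available. They are not interchangeable, because glands without Evi5 could stay starved through faulty trafficking even when offered a good carrier. AGBE glands should retain that machinery.

My choice is iron-fed transferrin RNAi donors, AGBE knockdown recipients, and red autofluorescence after 24 to 48 hours. I would compare them with sibling glands in medium alone and in medium supplemented with free iron. If the hemolymph lowers fluorescence and free iron does not, I would include the route, with ferritin as the likeliest carrier. I am reasonably confident this is the best single experiment, though it would not prove uptake by healthy glands.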